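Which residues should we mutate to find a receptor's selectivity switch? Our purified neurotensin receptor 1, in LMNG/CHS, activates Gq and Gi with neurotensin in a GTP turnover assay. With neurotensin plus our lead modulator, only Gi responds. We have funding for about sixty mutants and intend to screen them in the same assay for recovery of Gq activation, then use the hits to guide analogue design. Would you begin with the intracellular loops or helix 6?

Best answer: Before ordering either set, confirm that the switch exists in a membrane. A receptor in detergent can fail to activate one partner with one ligand mixture despite otherwise normal behavior, and CHS is no guarantee against this. Your screen might then select mutants that merely tolerate micelles better, sending the chemistry after the wrong property.

Take one wild-type batch and place a portion in lipid. One option is 12% bicelles with a DMPC:CHAPSO ratio of 2.8:1. For both portions, measure Gq and Gi turnover with vehicle, neurotensin, modulator and the combination. Saturate the ligands, keep well within the receptor's stable temperature range, and compare with each portion's vehicle by Dunnett's test. Check the combination in cells too, using full-length receptor, IP1 and a Gi readout.

A Gq loss that persists in lipid and cells is worth mapping, preferably with a membrane or cell screen. If lipid restores Gq, your planned screen would map an effect of the environment. How often this happens is unknown, but checking costs far less than sixty purifications.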